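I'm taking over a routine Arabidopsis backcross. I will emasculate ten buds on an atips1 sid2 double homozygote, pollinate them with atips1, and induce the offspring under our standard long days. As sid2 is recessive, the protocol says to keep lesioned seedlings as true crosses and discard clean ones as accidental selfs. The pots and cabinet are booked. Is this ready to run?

The sorting step treats appearance as proof of heterozygosity. But an allele's recessiveness needn't survive a change of trait or background. A slightly weakened signal may be too little to set off an all-or-nothing response.

That is the likely reason why atips1 plants with one defective SID2 copy stay clean. My true crosses would look just like selfs, so I would throw them all away and blame my pollination.

It isn't ready, because sid2 is dominant for lesion suppression. I'll identify true crosses by PCR, keeping seedlings with both SID2 alleles, and induce them beside age-matched atips1 controls to confirm their phenotype. When I self them, I'll plan on three clean plants per lesioned one, and genotype again to find the third of the clean plants that are double homozygotes.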